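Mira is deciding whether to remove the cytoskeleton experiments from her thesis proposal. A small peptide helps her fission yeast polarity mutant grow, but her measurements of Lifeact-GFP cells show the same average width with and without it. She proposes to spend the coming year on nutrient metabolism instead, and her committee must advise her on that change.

Lifeact can itself partly repair an actin mutant's shape, although evidence that this hides treatments is thin.

**Do her images justify changing direction?** Not yet. Both groups may have started partly rescued.

**What must she measure first?** She needs calcofluor widths for mutant and wild type, with and without tag and peptide. Greater narrowing in untagged mutants, across biological replicates, indicates masking.

**What if untagged cells also stay wide?** The reporter is then not responsible. She should delete the degrading peptidase, titrate and reimage alongside untreated double mutants. Stronger rescue suggests intact action, while needing more peptide suggests nutrition.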